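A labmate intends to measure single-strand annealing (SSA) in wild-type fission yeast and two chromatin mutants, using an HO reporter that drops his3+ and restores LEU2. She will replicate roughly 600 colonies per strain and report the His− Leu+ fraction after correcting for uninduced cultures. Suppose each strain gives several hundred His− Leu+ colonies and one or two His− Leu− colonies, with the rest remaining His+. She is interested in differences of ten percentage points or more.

Replica scoring undercounts SSA when a sizable group of colonies carries the repair product but grows on neither selection, as happens with fft3Δ in this reporter. Such a group needs sequencing before it is assigned a pathway.

Here, each strain has only one or two double negatives among about 600 colonies. Even if all of them arose by SSA, the estimate would rise by well under one percentage point, far below the differences she cares about. She should go ahead and report the background-corrected plate counts as planned.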